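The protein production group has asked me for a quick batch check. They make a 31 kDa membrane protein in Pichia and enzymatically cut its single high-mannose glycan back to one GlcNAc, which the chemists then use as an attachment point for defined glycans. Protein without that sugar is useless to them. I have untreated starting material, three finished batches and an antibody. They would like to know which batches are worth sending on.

My first instinct is to pass any batch whose band has dropped, but protein with no sugar would pass too. My second is that a blot could never reveal 0.2 kDa. That is too pessimistic, since one GlcNAc can noticeably retard a membrane protein in this size range. The evidence is slim, so I need to try it on ours.

I will digest the starting material fully with Endo H for a one-GlcNAc reference, and separately with PNGase F for a bare reference, adding nonionic detergent after the SDS. These go side by side, with untreated material on one flank and a batch next to the bare reference. I want sharp bands of matching strength.

If the Endo H reference consistently runs higher, I have a usable screen. Batches matching it probably retain the attachment point, and those matching PNGase F probably lack it. Digesting the batches cannot decide this, as PNGase F leaves lone GlcNAc in place. If the references coincide, every batch needs mass spectrometry, which I will use anyway to confirm the first assignment.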